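A hasty reader, seeing membrane bulges on antibiotic-treated bacteria last longer in a flowing solution than on still agarose, would credit the solution's ingredients. Yet gentle flow alone can delay their bursting. It detaches some bulges, which stop growing and persist, and this probably explains part of the difference.

The wider point is that moving liquid can rearrange a delicate specimen before it is measured.

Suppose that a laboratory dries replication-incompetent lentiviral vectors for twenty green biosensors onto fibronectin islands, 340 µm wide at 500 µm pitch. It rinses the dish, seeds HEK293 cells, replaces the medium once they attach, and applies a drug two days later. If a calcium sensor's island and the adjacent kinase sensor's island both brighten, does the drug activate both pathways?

Here too, fluid passes over weakly held objects, and any that come loose will be interpreted as though they hadn't. The liquid changes stand in for perfusion, and the vector, or cells carrying it, for the bulges. With less than 200 µm between islands, some calcium sensor could end up at the kinase address. Both being green, one responding pathway could look like two, so the conclusion is premature.

Bacteriologists studying perfusion must keep their flow and control for it. This laboratory can simply omit it. Rinses before seeding or after attachment can increase cross-contamination on these arrays, while undisturbed vector largely remains in place, although the evidence is qualitative and the sweeping mechanism untested. Add cells gently to the unrinsed dish, wait 30 minutes at room temperature, and transfer it to the incubator in that same medium. Before claiming two pathways, check that vector-free islands are nearly dark and that cells within each island respond together.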